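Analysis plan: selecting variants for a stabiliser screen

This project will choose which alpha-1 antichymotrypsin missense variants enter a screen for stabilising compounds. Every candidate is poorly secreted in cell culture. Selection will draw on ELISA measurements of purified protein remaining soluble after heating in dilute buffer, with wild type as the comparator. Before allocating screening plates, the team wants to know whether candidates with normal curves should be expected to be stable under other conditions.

Normal curves will be recorded as buffer-only matches and will not justify exclusion. A cysteine-adding C1-inhibitor variant from yeast shows reduced heat stability in 30% Ficoll despite matching in buffer, for reasons still uncertain. Our candidates may or may not do so. Each matching candidate will therefore be heated alongside wild type for two hours per temperature, with and without 30% Ficoll, and normalised to corresponding 4 °C samples. Variants with a confirmed gap in either medium will enter the screen. The remainder will proceed to activity and secretion assays at 37 °C.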